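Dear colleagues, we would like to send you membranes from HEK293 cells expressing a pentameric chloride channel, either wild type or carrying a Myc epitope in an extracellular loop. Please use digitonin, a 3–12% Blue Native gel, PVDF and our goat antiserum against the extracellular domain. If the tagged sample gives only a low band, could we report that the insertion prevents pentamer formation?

Thank you for the details. That report would assume that your protein is equally recognisable in every state of association. Binding requires an exposed surface, however, and material whose surface is obstructed goes uncounted. We see something similar in purification, where certain soluble histidine-tagged fusions flow straight past the nickel resin, possibly because the tag is buried.

Your antiserum is the resin here. Myc could interrupt its main epitopes, and pentamer packing could conceal others that remain free on unassembled subunits. You would then blame the insertion for a block that doesn't exist.

Tagged bacterial porins can show only a smaller species with a polyclonal despite forming full complexes, and anti-tag antibodies can also miss working channels. The mechanism is uncertain, and we can only suspect the same of your protein. We suggest two native blots from one extract, with antiserum and anti-Myc titrated separately. Please add untransfected membranes, and patch-clamp both constructs. A specific pentamer band with either probe would establish some assembly. Claim impaired assembly or stability only if both show just low bands and the currents change accordingly. With the antiserum alone, write "pentamer not detected".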